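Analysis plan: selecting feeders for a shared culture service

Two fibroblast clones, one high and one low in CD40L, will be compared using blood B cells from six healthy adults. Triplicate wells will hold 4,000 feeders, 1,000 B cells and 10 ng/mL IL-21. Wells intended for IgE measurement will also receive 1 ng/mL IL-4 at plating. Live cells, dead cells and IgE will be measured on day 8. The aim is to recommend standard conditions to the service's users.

Clones will be compared separately with and without IL-4. In human blood B cells on CD40L feeders with IL-21, IL-4 depresses viability and yield, and does so more on a high-CD40L clone. Without it, the clones give similar viability. Averaging all wells by clone would therefore make an IL-4-dependent loss look like a general defect of the high clone.

For each well, viability will be live / (live + dead) B cells, and expansion will be live B cells / 1,000. Triplicates will be averaged, with the donor as the unit of analysis. For each donor and clone, the IL-4 penalty will be expressed as the difference in viability and the ratio of live counts, with IL-4 versus without. These penalties will be compared between clones within donors.

IgE will be compared only among IL-4-treated wells, because omitting the cytokine forfeits IgE. Conditions for cell supply will be judged only from untreated wells.

The service will issue two recipes, with IL-21 alone for users who need cells, and low-CD40L feeders with IL-21 and one initial IL-4 dose for users who need day-8 IgE.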